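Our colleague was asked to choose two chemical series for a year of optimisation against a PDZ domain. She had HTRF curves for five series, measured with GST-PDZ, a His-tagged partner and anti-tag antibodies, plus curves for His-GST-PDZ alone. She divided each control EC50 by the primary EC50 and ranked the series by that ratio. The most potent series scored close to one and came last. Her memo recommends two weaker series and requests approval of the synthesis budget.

The budget should wait, because this ranking may penalise a series for binding the intended target. The control protein includes the PDZ domain. If a single binding event lowers both signals, a real ligand will score close to one, just as a detection artefact would. The existing curves cannot distinguish them.

Having both tags on one chain does not settle the matter. GST forms dimers, and a ligand might alter signal transfer between molecules, though that remains a hypothesis.

The essential missing measurement is a matched tag-only control. Retain all five series while completing the following work.

1. Find the His-GST-PDZ concentration that reproduces the primary signal. Prepare His-GST at that concentration in identical buffer and antibodies, keeping GST dimerisation comparable.

2. Collect dose responses for representatives of every series in all three formats. Express each well as R = 10,000 × emission at 665 nm / emission at 620 nm, and obtain percent inhibition from 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Examine donor emission separately for optical interference.

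3. Remove compounds that inhibit His-GST in their primary potency range. Advance those inactive in both controls, without assigning a binding site. Also advance those that inhibit His-GST-PDZ while sparing His-GST, as they may bind the domain.

4. Measure the survivors' affinity for PDZ protein lacking GST, by SPR or thermophoresis. Do not substitute control EC50s for dissociation constants, which may be considerably higher.

5. Establish whether they disrupt the native complex by co-immunoprecipitation, corrected for bait recovery, and then measure target function in cells.

The revised memo should choose series on binding, native complex disruption and cellular activity. The last-ranked series could still fail, since aggregation or denaturation can give the same control pattern, and how often that pattern marks a useful binder is unknown. These experiments will test it before a year of chemistry is committed.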